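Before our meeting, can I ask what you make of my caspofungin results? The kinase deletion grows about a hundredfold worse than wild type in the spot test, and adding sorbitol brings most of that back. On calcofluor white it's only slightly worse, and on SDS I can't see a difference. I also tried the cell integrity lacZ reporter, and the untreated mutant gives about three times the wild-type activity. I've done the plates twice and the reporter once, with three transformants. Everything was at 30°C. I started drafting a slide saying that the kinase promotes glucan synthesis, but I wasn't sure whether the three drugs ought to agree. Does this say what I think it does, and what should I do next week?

Your results point to cell wall stress, but they don't yet show a defective wall or that the kinase promotes glucan synthesis. I'd title the slide "Kinase deletion causes caspofungin sensitivity that is largely rescued by sorbitol", and mark the reporter as preliminary.

The three drugs needn't agree. Caspofungin inhibits beta-1,3-glucan synthase, calcofluor binds chitin, and SDS mainly challenges the membrane. Your pattern fits reduced glucan synthesis, a failure to compensate when synthesis is inhibited, or excess turgor. Cells that retain glycerol fortify the wall against the pressure, so caspofungin hurts and sorbitol helps. The raised reporter suggests existing wall stress and argues against the kinase being essential for signalling through that pathway, though induction could still be impaired.

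Next week I'd do the following, in this order:

- Start complementation with the gene on a CEN plasmid, alongside empty vector, or test an independent deletion. This ties the phenotype to the gene. Add a kinase-dead version when you can.
- Repeat the reporter on two more days, with and without about two hours of a sublethal caspofungin dose. A weak rise suggests a compensation problem, while strong induction fits either a wall defect or high turgor. A phospho-Slt2 blot is a good cross-check.
- Follow Zymolyase lysis by OD600 beside wild type, with no-enzyme controls, and measure intracellular glycerol in unstressed cells, with fps1Δ as a high control. Fast lysis and normal glycerol favour a wall defect. Slow lysis and high glycerol suggest turgor, but remodelled wall mutants can also digest slowly, so confirm by testing whether deleting both GPD1 and GPD2 relieves the phenotypes.
- Measure beta-1,3-glucan with the aniline blue assay in untreated log-phase cells, normalized to cell mass, with fks1Δ as a low-glucan control. Stain with calcofluor too, since extra chitin is a common response to glucan loss.
- Run a twofold caspofungin dilution series in liquid, because a hundredfold difference in spots can reflect a small shift in inhibitory concentration. Include fks1Δ and slt2Δ if you have them.

Lower glucan that is restored by complementation would justify saying that the kinase is needed for normal glucan levels, and a claim about synthesis would then need a synthase activity or label incorporation assay. If glucan and glycerol are normal, look at the stress response, including calcineurin-dependent FKS2 induction.

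For the meeting, show the no-drug plates beside the others, so people can see that it isn't simply slow growth.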